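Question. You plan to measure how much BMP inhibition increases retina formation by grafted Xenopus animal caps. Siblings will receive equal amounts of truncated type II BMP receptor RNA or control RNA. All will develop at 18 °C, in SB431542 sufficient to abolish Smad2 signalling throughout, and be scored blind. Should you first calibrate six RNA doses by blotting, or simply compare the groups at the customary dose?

Model answer. Injection damage cannot explain a difference, since both groups are injected alike.

The design measures a pathway's role with one blocker at one dose. That misleads when the blocker also inhibits another active pathway feeding the same outcome. In caps, this receptor can suppress Activin/Nodal–Smad2 signalling while only partly blocking BMP, probably through shared components. Dual blockade favours retina there, although it can repress eye-field genes in adherent human embryonic stem cells and needs testing elsewhere. Laboratories differ, so one ordinarily checks both phospho-Smads and stays below any dose that lowers Smad2 activity, if a useful dose remains.

Here, however, Smad2 is already silent in both groups, leaving the receptor no second signal to remove. Use the customary dose, and report the difference as the effect of BMP inhibition in that background.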